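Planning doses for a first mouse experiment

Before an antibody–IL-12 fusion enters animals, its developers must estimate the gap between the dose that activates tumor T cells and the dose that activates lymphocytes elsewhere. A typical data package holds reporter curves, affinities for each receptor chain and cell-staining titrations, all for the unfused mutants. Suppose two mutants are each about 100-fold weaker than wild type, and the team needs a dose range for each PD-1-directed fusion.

Equal attenuation does not imply equal dosing windows. Look first at staining of cells carrying the complete receptor. A mutant that still binds normally is already anchored, so assume that targeting will give almost no gain. One that has lost cell binding but signals at high concentrations has a defect the antibody can repair, and deserves priority. Before setting doses, measure EC50(untargeted fusion) / EC50(targeted fusion) on PD-1-positive cells, and plan from that ratio instead of the 100-fold figure. The binding rule has been tested too little to replace this measurement.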